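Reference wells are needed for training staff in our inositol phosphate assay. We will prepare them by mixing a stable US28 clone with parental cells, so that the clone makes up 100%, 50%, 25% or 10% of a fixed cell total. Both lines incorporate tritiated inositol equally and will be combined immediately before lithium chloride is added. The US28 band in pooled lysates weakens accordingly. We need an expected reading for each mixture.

US28 signaling can stay disproportionately high when receptor abundance falls within each cell, probably because the remaining receptors still nearly saturate that cell's pathway. Here, every expressing cell keeps its full complement, and only the number of those cells changes. Ordinary proportional scaling therefore applies.

We will normalize counts to total incorporated label and calculate the expected reading as parental + f × (pure clone − parental), where f is the clone's share of cells. The 10% mixture should give a tenth of the full signal above background. Agreement will be assessed by linear regression.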